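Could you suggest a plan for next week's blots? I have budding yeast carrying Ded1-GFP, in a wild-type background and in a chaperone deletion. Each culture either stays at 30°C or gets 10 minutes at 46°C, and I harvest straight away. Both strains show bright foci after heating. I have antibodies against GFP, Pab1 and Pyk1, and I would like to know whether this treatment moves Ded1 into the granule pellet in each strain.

Most people would start with native fractionation, and you should too. Crosslinking before lysis matters under mild stress, when proteins can wash out of foci even though Pab1 still pellets. Your only treatment is 46°C, which produces granules sturdy enough to recover without fixation.

Lyse with glass beads at 4°C, clear at 2,000 × g, then spin at 10,000 × g, for 10 minutes each. Blot both fractions and check that Pyk1 stays soluble. Compare Ded1's pellet-to-supernatant ratio after heating with its ratio at 30°C in the same strain.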